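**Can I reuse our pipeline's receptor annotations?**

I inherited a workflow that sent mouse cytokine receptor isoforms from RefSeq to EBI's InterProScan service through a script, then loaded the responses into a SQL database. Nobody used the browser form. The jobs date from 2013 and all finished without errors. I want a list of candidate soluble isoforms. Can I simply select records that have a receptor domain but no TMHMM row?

**Best answer**

That query cannot distinguish "no helix found" from "predictor never ran". Around then, the online service could omit helices whenever the submitted sequence was identical to one in UniProt. The likely explanation is that it returned stored results lacking licensed tools. A script calling that service deserves the same caution as the form, and RefSeq proteins frequently match UniProt exactly.

Set those negatives to undetermined, run standalone TMHMM and SignalP on the original isoforms, and store completion status separately from hits. Then select complete isoforms with a finished run and no anchor, allowing for N-terminal signal peptides.

If the workflow must use InterProScan alone, turn off precalculated lookup and verify that the predictors are included. Where lookup cannot be disabled, swap one residue conservatively in a scratch copy, avoiding the ends, hydrophobic regions and functional motifs. Renaming the header does nothing. Log the swap and keep the original for everything else.

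This behaviour is not well characterized across versions. Send a known UniProt membrane receptor through twice, once edited. If only that copy shows its helix, you need the workaround.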